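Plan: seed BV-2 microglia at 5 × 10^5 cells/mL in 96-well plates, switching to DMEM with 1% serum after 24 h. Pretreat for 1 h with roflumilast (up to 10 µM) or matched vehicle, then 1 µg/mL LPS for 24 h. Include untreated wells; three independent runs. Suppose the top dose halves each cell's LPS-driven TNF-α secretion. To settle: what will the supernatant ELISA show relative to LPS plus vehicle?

I start from the fact that the ELISA measures accumulated TNF-α, which depends on secretion per cell, the number of cells and any loss from the medium. Halving the first should halve the total unless one of the others shifts.

Could roflumilast change the cell number? Assuming 100 µL per well, I have about 50,000 cells at seeding, and they should be near confluence by treatment. Crowding, 1% serum and LPS all restrain further growth, and much of the TNF-α is released in the first several hours. To erase a halving, the treated wells would need about twice as many secreting cells over that period, which I find implausible. Substantial killing would exaggerate the fall, but I have no particular reason to expect it at 10 µM, and the vehicle is matched.

I also wonder whether the strong LPS stimulus could hide the difference. The halving is already defined under that stimulus, so receptor saturation doesn't undo it, and uptake or breakdown of TNF-α should remove a similar fraction in both groups. The supernatants may reach roughly nanograms per millilitre, above many kits' top standard, but routine dilution onto the standard curve handles that.

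I expect the top dose to give about 50% of the TNF-α concentration measured with LPS plus vehicle, while remaining well above untreated wells. Strictly, it is the increase over baseline that halves, so if untreated wells read 5% of the LPS value, the raw result would be about 53%.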